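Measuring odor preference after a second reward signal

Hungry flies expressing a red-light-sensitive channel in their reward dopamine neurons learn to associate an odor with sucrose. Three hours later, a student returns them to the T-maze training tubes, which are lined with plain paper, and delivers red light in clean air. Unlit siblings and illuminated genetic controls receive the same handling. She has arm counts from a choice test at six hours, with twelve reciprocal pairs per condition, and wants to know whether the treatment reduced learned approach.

The container matters when the treatment is sucrose itself. Sugar weakens an odor-sucrose memory when offered without added odor in a housing-type agar vial, whereas sugar in maze tubes can leave the score unchanged and make the memory seem resistant.

Here the treatment is direct activation of reward dopamine neurons. Memory loss produced this way does not share the vial requirement, so the maze tubes are suitable and the student can analyze her counts as usual.

For each test, subtract the number of flies choosing the unrewarded odor from the number choosing the rewarded odor, and divide by the total. Average the two reciprocal scores to obtain one replicate. Then compare the stimulated flies with each control, using an analysis of variance and planned contrasts if its assumptions hold. Unlit siblings account for handling and ordinary decay, while illuminated genetic controls account for the light.

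If the controls remember and the stimulated flies score below both, she can report reduced learned approach. Choice counts alone cannot show that the memory was erased.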